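What do a centrifuge and a sonicator have in common? Spinning blood clears away platelets that contaminate a plasma lipid measurement. Spin much harder and longer, though, and the reading creeps upward again, possibly because squeezed red cells leak the same lipid.

Sonication opens bacteria to give an extract that can manufacture protein. Too little energy opens too few cells, but too much leaves a less productive extract, perhaps by freeing interfering material. Each instrument works best somewhere below full effort.

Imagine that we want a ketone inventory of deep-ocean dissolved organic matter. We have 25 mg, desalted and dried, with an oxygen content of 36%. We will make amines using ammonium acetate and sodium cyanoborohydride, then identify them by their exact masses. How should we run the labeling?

Again we must choose how hard to push, and again the response could turn downward. Reagent takes the place of spin force or sound energy, and overshooting would make the ocean look poorer in ketones than it is.

River material shows this downturn, though its cause is unknown. At 50/10 ammonium/hydride equivalents per oxygen, nitrogen-containing signal is about half that at 10/2. Marine material needs its own check. Run duplicate 2 mg portions at 2/0.4, 10/2 and 50/10 for 48 hours, beside reagent-free controls, and keep the dose where nitrogen-containing signal and extracted nitrogen are highest. Longer stirring may then add conversion, but weigh that against losing scarce carbon.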